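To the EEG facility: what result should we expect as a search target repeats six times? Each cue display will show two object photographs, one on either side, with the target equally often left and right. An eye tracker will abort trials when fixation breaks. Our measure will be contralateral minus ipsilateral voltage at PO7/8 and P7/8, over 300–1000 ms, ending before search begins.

Glances towards the target would ordinarily be the concern, but your tracker removes those trials.

You are taking a late voltage from photographs, and late voltages can be read backwards if an unexpected wave occupies the window. Photographs can evoke a frontocentral negativity that dwindles with repetition. Mistaken for a late positive component, its upward drift suggests increasing effort.

That error needs a score that retains the overall voltage, such as the mean at Cz. Yours is a difference between posterior sites, in which activity unrelated to target side cancels. It measures contralateral delay activity, which diminishes with repetition for photographs and shapes alike.

Expect a negative difference that is largest on first presentation and then moves towards zero. Keep your sites and window, and interpret the decline as usual, as reduced reliance on visual working memory.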